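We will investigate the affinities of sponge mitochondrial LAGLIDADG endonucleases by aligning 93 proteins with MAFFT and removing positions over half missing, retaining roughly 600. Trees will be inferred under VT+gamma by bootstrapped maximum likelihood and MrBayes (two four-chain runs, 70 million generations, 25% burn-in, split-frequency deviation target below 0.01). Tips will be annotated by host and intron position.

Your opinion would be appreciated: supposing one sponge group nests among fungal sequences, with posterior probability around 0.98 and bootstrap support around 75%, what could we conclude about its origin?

The design suits the question, and annotating hosts and intron positions is useful because these endonucleases are mobile and their history can differ from that of their hosts.

A posterior of 0.98 is meaningful only if the chains have converged. For poor sampling to explain it, however, two independent runs would have to settle on the same misleading trees and agree closely enough to meet the split-frequency target. With 93 sequences, heated chains, 70 million generations and a substantial burn-in, that is unlikely. Maximum likelihood also recovers the grouping without relying on those chains at all. Provided the stated target is met, convergence gives no reason to doubt the result.

The gap between 0.98 and 75% is ordinary, since posterior probabilities usually exceed bootstrap values for the same branch. Together they amount to reasonably good, though not overwhelming, support. Sponges and fungi are distant relatives, so explaining a nested position by vertical inheritance would require ancient retention and many independent losses. Transfer is the simpler explanation, and a shared intron insertion site would strengthen the link.

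You could conclude that this group of sponge endonucleases is most closely related to fungal ones among the sequences sampled, and was probably acquired horizontally from a fungus or a donor carrying a fungal-type element. The tree would not identify the donor species, and the conclusion would apply to that sponge group specifically.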